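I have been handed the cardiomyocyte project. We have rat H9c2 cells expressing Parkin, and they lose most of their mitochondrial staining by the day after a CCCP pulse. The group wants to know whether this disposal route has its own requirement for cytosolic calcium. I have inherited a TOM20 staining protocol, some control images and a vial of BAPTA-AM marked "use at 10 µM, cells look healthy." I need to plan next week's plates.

What catches my eye is that the dose was chosen on cell health alone. At 10 µM, BAPTA-AM can stall general autophagy in cells that look fine. My readout needs that pathway, so mitochondria could persist without any special calcium requirement.

I will therefore settle the dose first. I need vehicle and 2.5, 5 and 10 µM chelator, each with and without CCCP, loaded exactly as for imaging. Every condition gets paired wells, one receiving 200 nM bafilomycin A1 for about 2 h. I will blot for LC3, normalize for loading and take flux as LC3-II with bafilomycin minus LC3-II without it. A single band would not separate induction from blocked turnover.

Only doses with flux near the matching vehicle go forward to TOM20 scoring. My first guess is 5 µM, but that rests on limited evidence from Parkin-expressing RPE1 cells, so my own blots must decide. If clearance falls only where flux also falls, I will tell the group that chelation cannot establish a mitophagy-specific role.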